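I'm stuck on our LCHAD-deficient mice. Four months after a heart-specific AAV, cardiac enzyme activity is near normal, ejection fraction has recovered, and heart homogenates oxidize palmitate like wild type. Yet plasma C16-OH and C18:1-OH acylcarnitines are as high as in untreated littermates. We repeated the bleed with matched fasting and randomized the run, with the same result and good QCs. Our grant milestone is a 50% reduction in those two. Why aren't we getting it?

Most likely, those plasma acylcarnitines come mainly from tissues you haven't treated. Liver and skeletal muscle are still deficient and keep releasing them, especially during fasting, so even a fully corrected heart may barely change plasma levels.

Measure C16-OH and C18:1-OH in snap-frozen heart, liver and muscle from treated, untreated and wild-type mice. Low cardiac levels with high levels elsewhere would support this. If the heart remains high, stain for patchy transduction, which homogenates can hide.

Reaching 50% will probably require broader expression. I'd pilot adding a liver-directed vector, with muscle coverage next, using naive mice because these will have capsid antibodies. Talk to your funder now about substituting cardiac acylcarnitines and function, which better reflect what this therapy targets.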